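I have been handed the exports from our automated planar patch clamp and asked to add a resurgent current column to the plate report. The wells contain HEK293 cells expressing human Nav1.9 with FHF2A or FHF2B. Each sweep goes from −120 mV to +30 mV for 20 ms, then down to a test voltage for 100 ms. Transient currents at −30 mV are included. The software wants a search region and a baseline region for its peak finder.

Those two regions will decide what my column means. I am after an event that crests roughly 2 ms into repolarization. Nav1.9 also carries a lasting current, probably window current, that creeps up over tens of milliseconds and requires no FHF. If I search all 100 ms, FHF2B wells may score as positive. If I put the baseline at the end, I will deduct that later growth from real resurgence.

So I will use ordinary leak correction, with the baseline at the holding potential. I will superimpose normalized FHF2A and FHF2B sweeps, open the search region once the FHF2B tails have mostly settled, and close it before the creep begins. Every well gets the same region. My column will be the inward maximum there, as a percentage of that well's transient peak. Final current gets its own column.

I should not assume that timings transfer to this instrument, since slower voltage settling could hide the hump. I will inspect raw sweeps first and request some 1 s steps to confirm that only the late component lasts.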